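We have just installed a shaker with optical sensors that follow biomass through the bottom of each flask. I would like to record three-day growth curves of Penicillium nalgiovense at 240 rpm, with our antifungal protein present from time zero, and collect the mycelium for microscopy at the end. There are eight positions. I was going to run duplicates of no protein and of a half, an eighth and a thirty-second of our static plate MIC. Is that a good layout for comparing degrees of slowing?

You could get six flat lines. These are still shaken flasks dosed at inoculation, where a sixtieth of the plate MIC can abolish growth and half as much can leave only about 5%, even in rich, heavily seeded medium.

Spend the first run on one control and seven twofold doses from MIC/16 to MIC/1,024, with every other setting as planned. Weigh the final mycelium to check the sensors. The shift is poorly documented across fungi, so move the range up or down if needed. Then replicate the doses that give partial growth.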